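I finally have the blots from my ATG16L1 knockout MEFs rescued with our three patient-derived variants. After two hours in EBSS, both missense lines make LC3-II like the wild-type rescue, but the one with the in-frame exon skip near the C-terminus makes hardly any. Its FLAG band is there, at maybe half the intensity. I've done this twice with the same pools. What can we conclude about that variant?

You can conclude that this pool rescues poorly, but not yet that the variant is defective in autophagy. Half the normal amount of ATG16L1 should usually be plenty.

My best bet is that the skip breaks the C-terminal WD40 propeller. Its seven repeats fold as one unit, and losing one can be worse than losing them all, nearly abolishing LC3 lipidation and preventing FIP200 binding even though that site remains. This may not hold in every system, so check it in your MEFs. Map the skip onto the repeats, compare detergent-soluble and pellet fractions for aggregation, and see whether the FLAG protein still pulls down FIP200, WIPI2 and ATG12-ATG5.

The other main possibility is the pool, since both experiments used the same one. A minority of high expressers could give that FLAG band while most cells remain effectively knockout. FLAG immunofluorescence is the quickest check and may reveal aggregates too. Sequence the whole plasmid as well, to exclude a second mutation.

Then make fresh pools, including empty vector, wild type at matched expression and a clean truncation lacking the entire WD40 domain (roughly residues 1 to 336). Starve with and without 100 nM bafilomycin, since rapid turnover can also leave little LC3-II. Sample at 0, 1, 3, 6 and 12 hours, because even the clean truncation may respond hours late.

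If the fresh variant pool rescues, the original was at fault. If it fails while the truncation works, the damaged domain is probably compromising the rest of the protein, so don't assign the skipped exon a role of its own. That could matter for disease, so I'd then check endogenous protein and flux in patient cells, if available.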